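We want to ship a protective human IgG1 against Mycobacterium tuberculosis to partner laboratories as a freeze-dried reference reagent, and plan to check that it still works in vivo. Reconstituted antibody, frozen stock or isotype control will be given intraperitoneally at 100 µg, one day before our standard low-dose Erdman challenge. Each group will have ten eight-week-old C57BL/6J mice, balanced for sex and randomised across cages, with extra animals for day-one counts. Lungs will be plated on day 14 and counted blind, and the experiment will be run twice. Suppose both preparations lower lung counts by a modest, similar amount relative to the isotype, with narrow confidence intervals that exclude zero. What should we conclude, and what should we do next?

A modest reduction is about what a protective antibody could be expected to achieve against tuberculosis, so its size would not suggest damage from drying. The frozen stock shows what this antibody can do in the same experiment, and the isotype makes a general effect of injecting human IgG an unlikely explanation.

The species mismatch is little cause for concern, because human IgG1 engages mouse Fc receptors. Mice might eventually make antibodies against it, but these should matter little during the first days after a single dose. Day 14 falls before T cells have brought lung growth under control, which makes it a reasonable time to see an early antibody effect, although it says nothing about lasting protection. Uneven challenge, cage effects and counting bias are also poor explanations, given your day-one counts, randomisation, blinding and repeat experiment.

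The remaining risk lies in claiming too much. If 100 µg is near the top of the dose-response curve, a preparation that had lost some activity could still match the frozen stock. Likewise, two intervals that each exclude zero do not establish equivalence, since that depends on the difference between the preparations themselves. These limits would matter if you were assigning potency units, but your question is whether the reagent still works, and answering it does not require more mice for a titration.

On that result, I would conclude with fair confidence that the freeze-dried antibody retains protective activity, lowering day-14 lung burden by an amount similar to frozen stock at the dose tested. Go ahead with the design, and if both runs agree as you describe, ship the lot with its reconstitution instructions, test conditions and measured effects, including their confidence intervals.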